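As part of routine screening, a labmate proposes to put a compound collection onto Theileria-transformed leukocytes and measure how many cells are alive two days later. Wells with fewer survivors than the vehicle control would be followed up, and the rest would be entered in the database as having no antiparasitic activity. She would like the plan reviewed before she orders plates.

Every measurement in this plan comes from the host, while every database entry makes a claim about the parasite. The two move together under buparvaquone, but they do not always. In T. annulata lines, MC2646 gives a comparable fall in parasite burden through days of normal leukocyte growth. Healthy wells therefore cannot establish that anything in her collection is inactive.

She should image every compound, regardless of survival. The conditions are 10 µM for 48 hours, with vehicle and 50 ng/mL buparvaquone in parallel, followed by DAPI and anti-H3K18me1 staining. Thirty fields per condition will supply host numbers and parasite nuclei per cell, which measures burden without showing whether those parasites are living.

A lower burden by both stains with normal host numbers earns follow-up. If hosts are lost as well, she should assess toxicity in uninfected cells. A burden equal to vehicle is entered as no reduction at that dose and time, unless buparvaquone also failed, in which case she repeats the run. She should order the stains along with the plates.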